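When does a stain identify a cell? In mouse colon, the usual surface markers for dendritic cells, the immune system's sentinels, also select unusual macrophages. Rejecting everything bearing the protein CD14 removes these intruders but discards true dendritic cells too.

When rat fat stromal cells are reprogrammed toward myelin-forming cells, the marker O4 seems to announce success. Yet one factor, Sox10, induces it without full conversion. Both rules overcount because they meet cells that they were never designed to distinguish.

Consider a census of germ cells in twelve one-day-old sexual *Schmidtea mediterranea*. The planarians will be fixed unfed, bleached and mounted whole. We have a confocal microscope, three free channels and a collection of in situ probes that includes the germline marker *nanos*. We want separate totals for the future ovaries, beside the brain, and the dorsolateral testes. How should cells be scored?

A newborn animal may likewise hold unfamiliar cells that share a trusted marker. Here *nanos* corresponds to O4, and the counterparts of the macrophages are *nanos*-positive cells lacking *piwi-1*, which germ cells express. Probably somatic, they make up about 60% of labelled cells in the female region. Using *nanos* alone would inflate that total roughly 2.5-fold while leaving the male total correct.

Label *nanos* and *piwi-1* separately, with DAPI, since *piwi-1* alone includes stem cells. Requiring the germ cell marker *klf4l* would overcorrect, as rejecting CD14 does, because only about 56% of female germ cells express it. In each region, count nuclei surrounded by both *nanos* and *piwi-1* in individual optical sections.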